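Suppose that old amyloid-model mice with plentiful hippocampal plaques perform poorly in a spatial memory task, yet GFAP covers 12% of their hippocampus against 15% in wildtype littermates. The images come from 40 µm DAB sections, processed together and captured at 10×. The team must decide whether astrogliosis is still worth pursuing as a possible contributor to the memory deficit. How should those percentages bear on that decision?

The percentages cannot rule astrogliosis out, as follows from what they count. Every positive pixel belongs to a connected object that either reaches a chosen size or does not. Hence

total coverage = large-object coverage + small-object coverage.

Call large-object coverage p in the plaque-bearing mice and w in wildtype. Small-object coverage is then 12 − p and 15 − w. The totals require only that p lie between 0 and 12, and w between 0 and 15. They leave p − w, the difference in clustering, free to take either sign.

In plaque-rich mice, clustering can indeed rise while the total falls. Astrocytes might lose GFAP between plaques, or the controls might simply have stained more strongly. Not all labs find the pattern, so the team must measure p and w in its own material:

1. Code 7–8 sections per animal, covering bregma −1.34 to −3.80 mm.
2. Delineate the entire hippocampus, plus the dentate gyrus, cornu ammonis and stratum lacunosum-moleculare. A regional percentage is an area-weighted mean, so it can also bury a rise in one layer.
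3. Binarise the 8-bit images at one shared threshold, and calculate 100 × positive area ÷ region area.
4. Delete objects below 1400 µm² from those masks using ImageJ's Analyze Particles. The same calculation now gives p or w.
5. Report both coverages, with each mouse contributing one pair per region.
6. Test three neighbouring thresholds against cutoffs of 700, 1400 and 2800 µm². Where the direction shifts, examine overlays and try correcting the segmentation or staining first.

An amyloid co-stain is needed to place clusters at plaques, since wildtype tissue also yields large objects. Neither coverage shows what causes the memory deficit.

If p does not exceed w, verify plaque burden and sample size before setting the idea aside. If it does so across settings, keep focal astrogliosis among the candidates.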